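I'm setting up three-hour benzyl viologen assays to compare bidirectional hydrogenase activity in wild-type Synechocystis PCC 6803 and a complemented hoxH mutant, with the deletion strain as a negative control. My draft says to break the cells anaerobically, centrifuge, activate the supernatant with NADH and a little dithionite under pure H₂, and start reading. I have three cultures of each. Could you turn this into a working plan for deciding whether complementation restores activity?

Add two steps after centrifugation: desalt anaerobically, then supply 2.5 mM reduced glutathione. Supernatant used directly can quit after around 30 minutes without ever leaving the chamber. Treated extract can reach about twice the rate and still be working two hours later.

Whether that gain holds with NADH, dithionite, or pure H₂ is untested. Begin by dividing one wild-type lysate into untreated, desalted, and desalted-plus-glutathione samples, each assayed under your gas with and without your activators.

1. Keep everything anoxic. Flush a 5 mL desalting column with 25 mL of 50 mM phosphate at pH 6.8 containing 10% glycerol. Add 0.5 mL of supernatant and take off the protein in roughly 2.5 mL.
2. Determine protein on that fraction. Make it 0.5 mg/mL, including freshly dissolved reduced glutathione at 2.5 mM. Dithiothreitol at 1.25 mM is an alternative for extracts kept from air.
3. Mix 100 µL with 1 mL of H₂-equilibrated buffer containing 1.1 mM benzyl viologen at 30°C. This dilutes the glutathione, so see whether keeping it at 2.5 mM steadies the trace.
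4. Collect absorbance at 545 nm for about 200 minutes, using less protein if needed for linear readings. Calibrate in the same cuvette with titanium(III) citrate-reduced viologen.
5. Fit the initial 30 minutes, the steepest 30-minute stretch, and 120–150 minutes, so that a longer lag isn't mistaken for failed complementation. Use µmol H₂/min/mg = blank-corrected ΔA/min × 1.1 mL ÷ (2 × absorbance per mM × mg protein in the cuvette).

Verify that glutathione alone and deletion extract give no reduction. Dithionite reduces viologen directly, so activated samples need matching blanks. Also add deletion extract to prereduced dye, because any bleaching subtracts from your measured rates.

Finally, express the complemented strain's activity relative to wild type in each window, with uncertainty calculated across cultures.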